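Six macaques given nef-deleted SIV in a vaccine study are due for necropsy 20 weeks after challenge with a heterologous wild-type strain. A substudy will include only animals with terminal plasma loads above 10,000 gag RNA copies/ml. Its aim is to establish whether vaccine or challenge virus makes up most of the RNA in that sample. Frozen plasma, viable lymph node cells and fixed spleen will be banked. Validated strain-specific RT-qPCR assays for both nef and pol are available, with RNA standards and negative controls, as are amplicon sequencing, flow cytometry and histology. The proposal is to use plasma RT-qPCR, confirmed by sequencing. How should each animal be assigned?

Above 10,000 copies/ml, a normal plasma input should supply ample template for identifying a majority. Standards allow the strain-specific signals to be compared as copy numbers, and validation and negative controls address cross-reaction and contamination. Plasma is also the right material, since lymph node cells and spleen could reflect archived or locally replicating virus.

What does the challenge do besides test protection? It introduces a second retrovirus into an animal where the live vaccine may still be replicating. Coinfected cells can package both genomes together, and reverse transcriptase switches between them in the next infection. Twenty weeks allows many such cycles.

The nef deletion likewise does more than mark the vaccine. It handicaps it, so a vaccine genome that acquires intact nef from the challenge strain can gain a substantial advantage. Even the load threshold has a second effect, because selecting animals with poor control may enrich for such recombinants. A nef assay alone would call them challenge virus, although much of their genome might come from the vaccine.

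Would sequencing catch that? An amplicon from the same region would simply confirm the origin of nef. The useful evidence comes from a distant locus, and the pol assay already provides one. Vaccine pol and challenge nef, each clearly above half of its locus total, imply that some genomes carry both. Agreement between loci supports a parental assignment, although it cannot exclude exchanges elsewhere, such as in env. Flow cytometry and histology would not resolve ancestry.

Run both strain-specific assays, nef and pol, on every eligible plasma sample, calculate the strain fractions at each locus, and direct the planned sequencing at both regions. Assign an animal as vaccine-dominant or challenge-dominant at those loci only when the two majorities agree. Where they clearly disagree and sequencing confirms it, report a recombinant-containing population with the fractions at each locus. Where either fraction is indistinguishable from half, or sequencing contradicts the assay, report the animal as mixed or unresolved.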